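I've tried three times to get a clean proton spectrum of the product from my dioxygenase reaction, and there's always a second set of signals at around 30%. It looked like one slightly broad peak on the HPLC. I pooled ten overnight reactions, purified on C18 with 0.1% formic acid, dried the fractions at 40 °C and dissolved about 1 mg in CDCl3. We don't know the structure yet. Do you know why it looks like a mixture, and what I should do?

My best bet is that your product partly rearranges during workup. Formic acid and warmth during drying can do that, as can the acid in aged CDCl3. Interconverting forms or a co-eluting isomer are also plausible, especially with that broad peak.

First, reinject a little of the NMR sample beside fresh reaction extract by LC-MS, using a shallow gradient.

- If there is a new or larger second peak, suspect workup damage. Purify without acid, keep fractions cold, and freeze-dry or evaporate below 25 °C. Use acetonitrile-d3 or benzene-d6 for NMR.
- If the samples look identical, check for conformers, tautomers or hemiacetal forms, particularly if all three attempts gave the same ratio. Exchange cross-peaks in a ROESY, with the same sign as the diagonal, would confirm interconversion, and a reversible ratio change with solvent would support it. Further purification won't help then.
- If both samples resolve into two components, the second arose in the reaction. Compare 15 minute, one hour and overnight samples, and shorten the incubation if it appears late. If yours is an Fe(II)/2-oxoglutarate enzyme and the mass fits an endoperoxide (two or three added oxygens), also try omitting added iron, since free Fe(II) may isomerise such products. Otherwise, separate them on a phenyl-hexyl column or with methanol as eluent.

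Get your sample out of chloroform now, store it cold, and compare the minor signals with your substrate's spectrum. If the mixture persists, run COSY, HSQC and HMBC anyway, since a 70:30 mixture at 1 mg is often assignable.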